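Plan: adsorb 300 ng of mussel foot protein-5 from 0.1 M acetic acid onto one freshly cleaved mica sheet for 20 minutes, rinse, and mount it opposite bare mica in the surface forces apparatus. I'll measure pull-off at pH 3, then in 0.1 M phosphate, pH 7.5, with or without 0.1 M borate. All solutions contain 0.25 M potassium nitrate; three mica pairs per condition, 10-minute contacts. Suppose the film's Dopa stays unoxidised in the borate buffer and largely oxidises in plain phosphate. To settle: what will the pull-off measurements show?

I start with what holds this film to the opposing sheet. Reduced Dopa hydrogen bonds to mica through its two hydroxyls, helped by lysines that displace surface cations. The quinone lacks those donors, so oxidation should remove much of the adhesion. Keeping Dopa reduced helps only if it also remains available.

That makes me wonder about capping, since borate protects Dopa by binding those same hydroxyls. With an effective binding constant of roughly a few hundred per molar at pH 7.5, 0.1 M borate would complex well over 90% of it. To abolish adhesion, though, the cap would have to persist in the contact. These esters are weak and exchange in seconds or less, against a ten-minute dwell. They are also anionic, so they are disfavoured next to negatively charged mica, and each Dopa that binds the surface draws the equilibrium towards release. I expect capping to slow bond formation and perhaps cost some strength, while leaving substantial adhesion.

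Could borate itself alter the mica forces and mimic protein adhesion? It would have to overcome hydration repulsion and supply several millijoules per square metre. At pH 7.5 about 98% is neutral boric acid, and the basal plane offers essentially no hydroxyls for ester formation. The remaining few millimolar of anion barely changes an ionic strength already near 0.5 M. I can't see that producing a comparable force.

So I expect strong pull-off at pH 3, with adhesion energies of roughly several to ten or so millijoules per square metre. In plain phosphate at pH 7.5, adhesion should fall to a small fraction of that. With borate, it should stay well above the phosphate value and be of the same order as at pH 3, though possibly somewhat lower, because the protected Dopa can shed borate and bind mica during contact.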